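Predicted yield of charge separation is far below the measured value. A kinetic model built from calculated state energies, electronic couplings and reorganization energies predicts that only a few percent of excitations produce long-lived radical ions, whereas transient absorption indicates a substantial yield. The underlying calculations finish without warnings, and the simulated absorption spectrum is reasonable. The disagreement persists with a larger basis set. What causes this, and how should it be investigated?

The likeliest cause is an error in the charge-transfer (CT) energies. Absorption mainly tests bright local states, and a larger basis cannot repair the functional or solvent model. First compare predicted and measured ion rise and decay times to see whether formation is too slow or recombination too fast, then check the following.

1. The driving forces may be wrong by a few tenths of an eV. Compare them with redox estimates, and use a tuned range-separated functional with state-specific equilibrium solvation.
2. The recombination coupling may be inflated. When CT states lie among local excitations, two-state fragment charge difference can greatly overestimate it, probably because the large gap multiplies small mixing errors. This varies by system, so check fragment definitions, and compare two-state values with fragment orbital integrals or multistate diabatization that includes the ground state.
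3. A route to long-lived ions may be missing. Add diffusive escape in solution, hopping and delocalization in films, or triplet radical pairs if the decay responds to a magnetic field.
4. One optimized geometry may be unrepresentative, especially if symmetry suppresses forward coupling. Sample thermal geometries, averaging rates for fast fluctuations and yields for static disorder.

Vary each energy by 0.2 eV and each coupling threefold to find what controls the yield. If no plausible change closes the gap, check the experimental extinction coefficients, overlapping triplet absorption and fluence dependence. As a fallback, fix the energies from experiment and calculate only the couplings and reorganization energies.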